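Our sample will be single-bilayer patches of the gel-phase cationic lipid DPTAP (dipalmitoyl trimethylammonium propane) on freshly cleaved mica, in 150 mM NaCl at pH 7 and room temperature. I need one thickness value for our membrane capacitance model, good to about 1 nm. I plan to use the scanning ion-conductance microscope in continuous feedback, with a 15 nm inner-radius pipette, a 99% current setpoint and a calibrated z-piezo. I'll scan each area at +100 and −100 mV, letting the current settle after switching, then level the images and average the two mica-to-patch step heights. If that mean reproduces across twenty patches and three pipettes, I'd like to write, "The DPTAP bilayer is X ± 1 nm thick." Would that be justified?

The claim requires an accurate z-scale, an equal pipette–surface gap over mica and lipid after averaging, and a step that represents the bilayer's thickness. Calibration establishes the first, while settling and levelling deal with switching transients and tilt. The equal gap is only assumed.

The feedback holds current constant, and that current depends on surface charge as well as distance. Mica is negative and DPTAP is strongly positive. A Debye length of about 0.8 nm suggests that charge should be screened, but the double layers still conduct and, under bias, enrich or deplete salt near the tip.

At a 99% setpoint, the gap is of the order of the pipette radius and the approach curve is shallow. A 1% drop developing over roughly 15 nm corresponds to about 0.07% per nanometre. A charge-induced current change of only 0.1% can therefore shift the apparent step by more than the tolerance.

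Averaging +100 and −100 mV cancels only the part of this error that reverses exactly with bias. Excess surface conductance does not reverse, and the charged pipette itself rectifies, so the two polarities need not give equal and opposite errors. For an illustrative charge of 0.03–0.1 C/m², the countercharge equals the ion content of about 1–3 nm of bulk solution, which is appreciable beside the gap. A nanometre-scale residual is thus plausible, and it would reproduce across twenty patches and three similar pipettes.

Even a true step includes headgroups and any underlying water, whereas capacitance depends mainly on the thinner hydrocarbon core.

The statement would therefore not be justified, since the mean is an apparent height of unverified accuracy. The step should instead be measured by low-force atomic force microscopy in the same solution, and converted to a dielectric thickness for the model with an explicit allowance for headgroups and water.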